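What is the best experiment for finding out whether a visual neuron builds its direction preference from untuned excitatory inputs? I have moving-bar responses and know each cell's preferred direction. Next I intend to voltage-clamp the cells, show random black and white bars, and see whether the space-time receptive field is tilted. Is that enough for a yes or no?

**Best answer:** It is enough only for kinetic gradients. Equally fast inputs can generate almost as much selectivity by differing in field size, orientation or surround, and the summed current hides those differences, even under voltage clamp.

Make single-input mapping your main experiment. Image glutamate in small dendritic regions while presenting bar noise at several orientations. Extract each input's time course, half-maximum width, long axis and surround, and regress them against position along the preferred axis. These mechanisms come from models, so test whether your summed inputs predict separately recorded motion responses.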